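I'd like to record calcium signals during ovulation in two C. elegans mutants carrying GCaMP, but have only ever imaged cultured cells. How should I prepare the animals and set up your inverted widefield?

I'd film young adults immobilized on agarose pads with polystyrene beads, using as little light as possible. The main difference from cells is that a squashed, dry or overlit worm stops ovulating, so practice on the wild-type GCaMP strain first.

1. Pick L4s the afternoon before and keep them well fed at 20°C. Include both mutants and a control carrying the same reporter. The first ovulations are the most comparable, so choose animals with few or no embryos.
2. Make a fresh pad of 5 to 10% agarose in M9. Add about 1 µl of 0.1 µm polystyrene beads and five or so worms, lower a No. 1.5 coverslip gently, and seal with valap or Vaseline.
3. Mount the slide coverslip down. Turn off any 37°C incubation well beforehand, since worms need about 20 to 22°C.
4. Find the spermatheca in transmitted light, between the largest oocyte and the uterus. A 40x objective is a good start, while 60x resolves individual cells better.
5. Use the GFP filters, starting at one frame per second, 20 to 100 ms exposures, low excitation and 2 by 2 binning. Leave plenty of headroom for the peaks, and keep settings identical across strains.
6. Start recording when the oocyte's nucleus fades and the cell rounds up, a few minutes before entry. Continue until the embryo reaches the uterus, with a fixed cutoff such as 30 minutes for stalls. Each arm ovulates roughly every 20 minutes, and I'd replace slides within an hour.

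If the worms move too much, use less liquid. Alternatively, use 0.01% tetramisole with 0.1% tricaine on 2% pads, which is easier but may alter contractions.

Aim for at least ten animals per genotype, interleaved across several days. In Fiji, subtract background and divide the spermathecal signal by its baseline before entry. Align traces to entry, and record transit time alongside them, counting stalls as failures. If a mutant stalls while controls don't, also count occupied spermathecae in animals straight off the plate, since immobilization may expose a defect that crawling worms cope with.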